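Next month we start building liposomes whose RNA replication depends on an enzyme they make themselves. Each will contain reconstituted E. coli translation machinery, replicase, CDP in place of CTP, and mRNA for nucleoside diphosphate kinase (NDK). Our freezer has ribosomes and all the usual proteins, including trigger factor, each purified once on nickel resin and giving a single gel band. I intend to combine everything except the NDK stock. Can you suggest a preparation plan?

Leave out trigger factor too. This dispensable chaperone can keep high NDK activity despite rigorous repurification, letting liposomes replicate RNA without the gene. Single bands are no reassurance, because an invisible 0.1% impurity can supply nanomolar enzyme.

Purify all remaining tagged proteins on two consecutive affinity columns, initially washing with high salt and nonionic detergent. Wash ribosomes twice in buffer containing 0.33 M KCl and 1% Triton X-100, then exchange thoroughly into detergent-free, low-salt buffer. Budget for weaker translation. Only one laboratory's experience supports this, so verify mRNA dependence before encapsulating.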